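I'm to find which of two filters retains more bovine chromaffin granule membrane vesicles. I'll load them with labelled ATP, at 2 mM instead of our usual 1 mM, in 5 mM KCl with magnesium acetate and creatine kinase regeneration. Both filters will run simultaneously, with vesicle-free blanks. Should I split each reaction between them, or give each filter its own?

Leakage during waiting is the obvious worry, but simultaneous filtration makes that equal.

I am changing substrate while leaving the supporting salt alone, and ions that greatly outnumber a protein can alter its activity. Here the best chloride level rises with ATP, so I may underactivate uptake. Too much chloride would suppress it despite a largely intact potential, and sulfate, phosphate or phosphoenolpyruvate would inhibit too. If I wanted transport rates, I'd retune.

But to bias this choice, loading would have to differ between filters. Halves of one reaction contain equally loaded vesicles, so any shortfall cancels. I'll keep the medium, split each reaction equally, subtract the blanks and choose the filter retaining more counts.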